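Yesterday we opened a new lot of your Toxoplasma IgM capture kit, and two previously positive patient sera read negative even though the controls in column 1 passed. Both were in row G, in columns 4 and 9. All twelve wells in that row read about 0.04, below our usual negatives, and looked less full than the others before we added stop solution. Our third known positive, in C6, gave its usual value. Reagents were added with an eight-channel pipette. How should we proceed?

The likeliest cause is that the pipette channel serving row G failed to deliver one or more reagents. Low volume across exactly one row, with C6 reading normally, points away from the new lot. Treat every row G result as invalid and recall any already reported. If G1 held a required control, calibrator or blank, repeat the whole plate.

Dispense dyed water into a spare plate with fresh tips at your assay volume, several times, then hold the filled tips upright for 20 seconds.

- If all channels match, a loose or faulty tip was probably responsible. Seat tips evenly and compare levels at every aspiration.
- If that channel runs short or drips, suspect its seal or a blockage. Have it serviced and use another pipette meanwhile.
- If it fails only with little liquid in the reservoir, it is drawing air, so level the reservoir and add more reagent.

Retest all row G samples from fresh dilutions on the new lot, with full controls and the C6 serum, using a checked pipette and placing the two positives in other rows. If they return to their usual values, complete your lot acceptance as normal.

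If either stays negative with correct volumes, hold reporting on this lot, compare fresh aliquots on the previous lot or at a reference laboratory, and send us the lot numbers, plate map and raw ODs.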